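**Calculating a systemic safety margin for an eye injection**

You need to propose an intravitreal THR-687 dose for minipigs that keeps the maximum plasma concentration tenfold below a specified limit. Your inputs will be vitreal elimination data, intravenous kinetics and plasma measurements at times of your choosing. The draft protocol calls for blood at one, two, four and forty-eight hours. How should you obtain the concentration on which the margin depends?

The usual approach is to model direct transfer from vitreous to blood and sample around the predicted two-hour maximum, but THR-687 peaks broadly in minipigs after half a day to a day. The draft skips that interval. Its highest reading would understate the true maximum and make the margin look too generous.

**Repair the schedule first.** Peak timing is not consistent between labs or drugs, so locate it under your conditions.

1. Obtain k1 from vitreal decay and the systemic rates from intravenous data.
2. Simulate the direct case, using dA/dt = −k1·A, with A starting at the total dose and k1·A entering the central compartment.
3. Simulate a transit case by adding dB/dt = k1·A − k2·B, with B starting at zero and k2·B supplying the central compartment instead. Make k2 within threefold of k1 one of several scenarios.
4. Run a pilot at one dose. Collect densely from the first hour through about three vitreal half-lives, covering hours 12–24, and continue sparsely to six half-lives. If the earliest reading is highest, add earlier draws.

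**Then choose the model.** Lay the direct prediction over the data and compare the rise, peak and tail. A correct total area offers no reassurance about the maximum, since linear clearance and complete absorption give the same area with or without delay. Retain the direct model if the shapes match.

For a clearly later peak, fix k1 and the systemic rates, then fit a single k2 across all available intravitreal doses. Free the central volume if its intravenous estimate is imprecise. Because k2 is empirical, estimate it in minipigs rather than borrowing a rabbit value. Replot the fit, which should improve considerably while still peaking somewhat early.

**Finally, calculate the margin.** Divide the limit by the maximum from samples that bracket the observed peak. Accept the dose if the ratio is at least ten, and lower it otherwise.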